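A hasty reader takes a dark fly neuron to mean that its recombination reporter never recombined. But the reporter must also be expressed, and the cell may have silenced it along with the gene in which it sits.

Likewise, steady levels of an injury protein leaving a kidney chip suggest healthy cells. Yet the cells can be dying, possibly with the protein's release impaired. Both readouts depend on something besides the event of interest.

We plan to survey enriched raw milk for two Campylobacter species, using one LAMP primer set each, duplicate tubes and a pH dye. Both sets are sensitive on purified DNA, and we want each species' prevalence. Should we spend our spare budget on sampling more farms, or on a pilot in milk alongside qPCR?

Detection again rests on a follow-on step, whose failure erases true positives.

| System | Event | Also required |
|---|---|---|
| Fly | Recombination | Reporter expression |
| Chip | Injury | Marker release |
| LAMP | Amplification | Sufficient pH drop |

If milk extract weakens one reaction, that species will appear too rare, however many farms are sampled.

Choose the pilot. An individual primer set can amplify without changing the dye in food extracts, and purified DNA cannot tell you whether milk has this effect. Spike replicate target-free portions with 1–10,000 CFU in tenfold steps, enrich, and compare colour, gel and qPCR for each set. During the survey, confirm colour-negatives by qPCR for any set with a poorer colour limit.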